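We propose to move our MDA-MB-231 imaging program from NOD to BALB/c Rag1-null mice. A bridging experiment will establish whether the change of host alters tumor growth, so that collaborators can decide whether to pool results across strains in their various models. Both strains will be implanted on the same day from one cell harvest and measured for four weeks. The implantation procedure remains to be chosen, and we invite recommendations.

Reviewer's response. Drift between cell batches, the familiar weakness of bridging work, is excluded by the common harvest.

The open choice matters more, since it fixes the context in which old and new will be compared. Where a difference depends on context, agreement in one is easily mistaken for agreement in all.

For breast cancer, the natural pick is the mammary fat pad. Yet this line can grow similarly there in both strains while favoring NOD in the flank. The supporting evidence is limited, but collaborators who pooled flank data on that assurance might credit a treatment for smaller tumors that were due to BALB/c. Choosing the flank alone has its own blind spot, as the effect of a host stromal gene can surface only in the fat pad.

Please specify both sites, since either can conceal a host effect. Assign age-matched females of each strain at random to flank or fourth fat pad, at 2.5 million cells in 100 µL of PBS. Make the site comparison near day 21, because necrosis and ulceration develop above roughly 500 mm³. Test whether the strain ratio changes with site, and issue separate pooling advice for each.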